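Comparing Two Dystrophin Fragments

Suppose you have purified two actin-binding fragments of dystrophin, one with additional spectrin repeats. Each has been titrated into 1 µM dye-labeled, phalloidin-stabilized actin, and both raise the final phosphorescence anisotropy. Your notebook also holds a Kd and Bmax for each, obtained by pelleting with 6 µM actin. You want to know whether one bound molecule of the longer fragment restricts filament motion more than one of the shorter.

This comparison needs another binding experiment. Pelleting gives apparent constants, which may change with actin concentration. After dilution, one fragment might bind as calculated while its relative reaches only half the expected occupancy, making it look half as effective per molecule. Ligand depletion must be accounted for, but cannot explain such a shortfall, since ignoring it underpredicts binding to dilute actin.

Cosediment both fragments with 1 µM actin over the entire titration range, using the spectroscopy's label, phalloidin, buffer and temperature. A sixfold larger volume supplies the same amount of actin as before. Calculate v, the moles of fragment bound per mole of protomer, from these samples alone.

Convert initial and final anisotropies to θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))], then fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 describes bare actin. Report the maximal restriction, θ0 − θsat, separately from n, the approximate number of protomers affected per molecule.

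Evidence for such shortfalls is limited, so twofold is no correction factor. Overlay predicted and measured binding to test each fragment.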